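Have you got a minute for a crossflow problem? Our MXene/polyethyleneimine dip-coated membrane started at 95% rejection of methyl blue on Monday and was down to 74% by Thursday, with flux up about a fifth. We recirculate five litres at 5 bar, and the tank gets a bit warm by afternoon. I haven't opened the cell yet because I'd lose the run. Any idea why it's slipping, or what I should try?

My best bet is that the MXene is oxidising in the warm, aerated water and leaving a leakier coating. Rule out temperature first, though, because warming by about 8 °C would explain your whole flux rise, although probably not the rejection loss.

You can do all of this with the cell closed, in this order:

1. Check temperature and sampling. Save some tank liquid, cool to Monday's temperature, and measure feed and permeate together at matched pH, since methyl blue fades in alkali. If performance recovers, you just need a cooling coil.

2. Try fresh feed at the original concentration and pH. Recovery points to feed drift. Anionic methyl blue also adsorbs strongly on PEI, so Monday's 95% may have been flattered by uptake. Suspect that if rejection levels off and corrected flux is unchanged, and presaturate future membranes until readings are steady.

3. Look for coating loss. Filter some of the saved liquid and check the inline strainer, if fitted. Dark flakes suggest shedding, which calls for gentler crossflow and crosslinking the PEI, for example with dilute glutaraldehyde. A white haze suggests TiO2, though clear water doesn't exclude oxidation.

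4. Test for leaks with a much larger solute, such as 2,000 kDa blue dextran. Do this last because it may foul the surface. Appreciable passage indicates a bad seal or a tear, unless your bare support passes it too, in which case coating defects could be responsible.

If corrected flux keeps climbing and rejection keeps falling, open the cell, as oxidation won't reverse. Look for paling or damage at the O-ring, and compare Raman or Ti 2p XPS with an unused piece.

For the next run, use fresh MXene, hold the tank near 20 °C, cover it and sparge with nitrogen. Soak a spare coupon in the tank too. If it also deteriorates, the cause is chemical rather than shear or sealing.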